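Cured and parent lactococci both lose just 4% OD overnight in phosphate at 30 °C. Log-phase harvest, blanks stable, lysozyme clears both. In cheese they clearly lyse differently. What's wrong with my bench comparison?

Plain phosphate at 30 °C is probably giving too little lysis to reveal a difference. Lysozyme shows only that the walls are digestible. Repeat at 30 and 37 °C, with and without 0.05% Triton X-100, using three cultures per strain. Detergent-free 37 °C is the main comparison, because warmth speeds lysis while Triton can mask membrane-dependent differences. It may not separate every pair, and either strain could lyse faster, so check the ranking against your cheese.

If you cured a prophage, the difference may instead need induction, and washed, starved cells can't make much endolysin. Add mitomycin C at about 0.5 to 1 µg/mL to cultures growing in GM17 at OD600 0.2, and follow them for six hours beside untreated controls. Clearing of the parent alone supports that explanation. Then try the realistic trigger by taking growing cultures through your cook profile, typically 38 to 40 °C for Cheddar, before returning them to 30 °C.

The next possibility is that they need cheese-like salt and acidity, especially if you cured a plasmid. After the cook, transfer the cells to 50 mM citrate, pH 5.2, with 4% NaCl, and follow them for one to two weeks.

Also check that your buffer is about 50 mM and pH 6.5 to 7, wash only once, and start near OD 0.6. Include a known autolytic strain if you have one.

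Measure supernatant PepX or LDH as a fraction of total activity too, because cells can leak with little OD change. If the strains still match, use small rennet curds or a cheese slurry.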